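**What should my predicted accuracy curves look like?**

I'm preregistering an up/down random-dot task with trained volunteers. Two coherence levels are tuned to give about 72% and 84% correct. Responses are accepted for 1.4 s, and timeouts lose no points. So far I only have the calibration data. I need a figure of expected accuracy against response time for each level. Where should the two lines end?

Most people would truncate a fixed-bound diffusion model, leaving both lines above chance. That can overshoot by around 20 percentage points, because trained volunteers seem to relax their evidence requirement as time expires, even when timeouts are free.

Have both lines peak early and slide to about 50% at 1.4 s, the easier one dropping further. Predict hardly any timeouts.

Not every lab finds this, so preregister a check. Count timeouts and evaluate each volunteer's piecewise logistic accuracy fit at 1.4 s. The slowest bin would flatter the endpoint.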